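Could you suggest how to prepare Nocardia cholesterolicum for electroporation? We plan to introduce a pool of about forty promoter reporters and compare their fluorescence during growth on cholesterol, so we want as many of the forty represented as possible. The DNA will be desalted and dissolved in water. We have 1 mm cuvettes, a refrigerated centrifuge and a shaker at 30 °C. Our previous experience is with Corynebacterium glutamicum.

The usual fear with a large dose of pooled DNA is arcing from the salt it carries, and your desalting takes care of that.

What concerns me is that you need many independent uptake events, and will be tempted to fill the gap in your method with habits from a related organism. A routine that leaves one species evenly suspended can make another aggregate. Cells packed together are probably screened from the DNA and pulsed unevenly, so a dense suspension may contain few that can be transformed.

For you, the habit would be keeping everything on ice. You could end up with a handful of colonies, and most of your promoters would never be measured.

In N. cholesterolicum, ice-cold washing can cause heavy clumping and poor transformation, and washing at room temperature does much better. This is known from just one strain, so let the appearance of your own suspension guide you. Grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80 to an OD600 of about 1.2. Without icing it, spin at 2,400 × g for 10 minutes at 15 °C. Give three washes in deionized water and one in 10% glycerol, all at room temperature, checking for lumps each time. Resuspend in 0.75 mL of 10% glycerol and only then move to ice. Yields are modest even so, so pulse several 40 µL portions immediately, with 5–6 µg of DNA each.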